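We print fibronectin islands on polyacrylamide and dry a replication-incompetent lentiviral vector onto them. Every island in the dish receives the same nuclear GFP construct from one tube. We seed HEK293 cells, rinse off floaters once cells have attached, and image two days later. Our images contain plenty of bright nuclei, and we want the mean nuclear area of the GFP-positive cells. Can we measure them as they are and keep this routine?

Each green nucleus arises because a cell, or its ancestor, took up vector from the printed surface. Suppose a fraction m of fluorescent cells got their vector from another island, and a fraction d of those transfers involved a different construct. The fraction carrying the wrong construct is then m × d.

When neighbouring islands hold different constructs, d is near one, so anything that raises m matters. Rinsing around seeding can do so, possibly by moving vector or loosely attached cells. The evidence is limited, but such arrays are by default seeded unrinsed and incubated in the same medium.

Here every island was printed from one tube. Therefore d is zero, and m × d is zero however much material moves. A nucleus carries the same label wherever its vector began.

Keep your routine, including the rinse, and analyse the images normally. Segment the GFP-positive nuclei, exclude merged objects and those cut by the image edge, and divide their summed area by their number. Calculate one mean per dish and report the spread across independent dishes.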